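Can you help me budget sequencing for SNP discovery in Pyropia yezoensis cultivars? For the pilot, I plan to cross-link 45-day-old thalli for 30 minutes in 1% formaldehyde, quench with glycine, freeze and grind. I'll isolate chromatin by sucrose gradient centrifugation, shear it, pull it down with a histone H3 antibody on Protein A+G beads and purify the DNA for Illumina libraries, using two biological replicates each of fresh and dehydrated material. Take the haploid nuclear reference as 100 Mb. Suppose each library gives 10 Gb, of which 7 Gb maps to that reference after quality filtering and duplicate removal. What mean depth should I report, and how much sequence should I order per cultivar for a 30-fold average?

I get 70-fold from 7 Gb over 100 Mb, with a usable yield of 70%. If I imagine the SNP survey later proving incomplete despite good mapping and agreeing replicates, the step I would suspect is the H3 capture. Sequence that never comes down would be missing from every library, and mean depth would conceal that.

How much could be lost? H3 is a core histone found throughout both active and silent chromatin, and it is conserved enough that a general H3 antibody should recognize the algal protein. Nucleosome-depleted stretches are usually short, roughly one or two hundred bases, and vary between cells. Sheared, cross-linked fragments of a few hundred bases also extend into them from neighboring nucleosomes. To undermine SNP discovery, long tracts would have to lack recoverable H3 in nearly all cells. I expect local dips in depth, with few true gaps, and the pilot will show this through the fraction of the reference covered at tenfold or more.

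I also wonder whether 70% will carry over to other cultivars, since thalli differ in their bacterial load. However, chromatin isolation and histone capture select against both bacterial and organellar DNA, which should limit that variation. Even a fall to 60% would only raise the requirement to 5 Gb, and duplication should be no worse at lower sequencing depth with comparable libraries.

I would report 70-fold mean nuclear depth per library after filtering and duplicate removal, alongside breadth of coverage. A 30-fold average needs 3 Gb of usable sequence, so dividing by 0.7 gives about 4.3 Gb raw per cultivar. I would order 5 Gb per cultivar, which should give about 35-fold at the pilot's yield.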